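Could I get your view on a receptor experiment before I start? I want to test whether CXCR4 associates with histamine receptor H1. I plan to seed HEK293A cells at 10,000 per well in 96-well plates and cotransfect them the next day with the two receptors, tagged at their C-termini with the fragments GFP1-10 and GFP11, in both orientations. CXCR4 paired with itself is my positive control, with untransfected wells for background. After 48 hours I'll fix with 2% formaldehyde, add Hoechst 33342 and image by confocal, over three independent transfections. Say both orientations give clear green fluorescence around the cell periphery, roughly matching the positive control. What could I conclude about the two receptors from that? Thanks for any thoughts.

The obvious reading is that CXCR4 and H1 associate at the plasma membrane. Neither fragment fluoresces alone, both orientations work, and the signal matches that of a receptor known to form dimers.

What gives me pause is what brings the fragments together. GFP1-10 and GFP11 were engineered to assemble spontaneously, without help from interacting partners, which is why they are used for tagging proteins and checking which compartment they face. Could that alone give a signal as strong as yours? Both tags will be on the cytoplasmic side of the same membranes, from the ER onwards, and the receptors will be overexpressed. Diffusion will bring them together many times over 48 hours, and assembly is essentially irreversible, so chance encounters will accumulate as stable fluorescence. I'd expect even two unrelated membrane proteins to give a green rim.

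Do the controls separate these possibilities? Untransfected wells only measure autofluorescence. Swapping the tags leaves self-assembly just as likely, and the CXCR4 pair is subject to it too, so matching its brightness says little. Three transfections would reproduce either explanation.

I'd add an unrelated membrane protein, such as CD8 with a cytoplasmic fragment, at matched surface expression to see how bright chance assembly is. For the association question itself, though, I'd switch to a reversible readout such as BRET. Hold the donor low and constant, titrate the acceptor, and compare the curve with that of the unrelated protein. A saturating signal well above that control, persisting at low receptor density, would support specific association.

As planned, your result would show that both fusions are expressed, that their tails can meet in the cytoplasm, and that the assembled product is at or near the cell surface. It would not tell you whether the receptors associate on their own.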